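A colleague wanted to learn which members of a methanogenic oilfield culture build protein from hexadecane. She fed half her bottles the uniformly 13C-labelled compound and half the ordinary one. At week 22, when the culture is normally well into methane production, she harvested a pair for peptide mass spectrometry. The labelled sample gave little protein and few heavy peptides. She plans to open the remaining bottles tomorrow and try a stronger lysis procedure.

Review: Measure methane before opening anything else. Growth on fully labelled hexadecane can trail by a month or two, far more than ordinary isotope effects suggest, so the weak sample may simply have been harvested early. For each bottle, subtract substrate-free methane and divide by 12.25 times the moles of hexadecane supplied. Harvest each treatment when it reaches the same conversion, short of the plateau, allowing the labelled bottles until about week 44. The delay has been reported only a few times, but her gas readings will show whether it applies. Stronger lysis cannot recover protein that has not yet been made.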